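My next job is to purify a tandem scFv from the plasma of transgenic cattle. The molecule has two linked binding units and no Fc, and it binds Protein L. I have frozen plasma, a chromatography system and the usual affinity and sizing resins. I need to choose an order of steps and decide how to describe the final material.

Ordinarily I'd run Protein L and size exclusion and trust a single peak, but that doesn't ensure purity here. Despite the binding charts, bovine IgG, albumin–product complexes and kappa chain accompany the captured scFv. A kappa species, about 50 kDa on nonreducing gels, even follows the monomer through sizing. So I'll exchange the neutralized eluate into phosphate-buffered saline at pH 7.2, pass it over Protein G to trap most of the IgG, and keep the flow-through. Then I'll reduce albumin by size exclusion and report the monomer as still carrying some kappa chain.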